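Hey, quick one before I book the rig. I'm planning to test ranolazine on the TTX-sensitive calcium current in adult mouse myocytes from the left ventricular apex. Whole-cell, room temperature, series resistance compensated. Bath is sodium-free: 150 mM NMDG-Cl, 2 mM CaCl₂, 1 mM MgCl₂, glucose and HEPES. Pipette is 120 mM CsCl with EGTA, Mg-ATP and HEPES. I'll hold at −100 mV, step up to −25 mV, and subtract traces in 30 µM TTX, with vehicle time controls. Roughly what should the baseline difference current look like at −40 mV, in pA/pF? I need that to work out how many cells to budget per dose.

The usual expectation would be a small, transient inward current, on the order of 1 pA/pF or less. Holding at −100 mV should make plenty of sodium channels available, and 30 µM TTX should block most Nav1.5. L-type current is small at −40 mV and should subtract out, with your time controls covering rundown. Series resistance error hardly matters at this amplitude.

The subtraction, though, reports every ion moving through the blocked channels, and this calcium current most likely flows through the cardiac sodium channel itself. Outside, NMDG is essentially impermeant, leaving 2 mM calcium to carry inward charge. Inside, you have 120 mM cesium. Its permeability is only around a percent or two of sodium's, normally negligible, but here it competes with another poor permeant at a sixtieth of its concentration.

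With no cesium outside, that flux can only be outward. The negative voltage and calcium's double charge favor calcium entry, but the concentration difference could make up for both. The net current could therefore reverse within or near your test range, and calcium could be entering while the trace looks flat. Ranolazine would reduce both fluxes, so its effect on the remainder would be hard to interpret.

At −40 mV I would expect roughly zero, within a few tenths of a pA/pF and possibly outward, becoming more outward toward −25 mV. I am fairly confident that cesium will contaminate the measurement, but less sure of the exact balance, so I would not budget cells per dose yet. Replace the pipette cesium with NMDG, including the base used for pH adjustment, and book a pilot of five or six cells, checking that the inward difference current disappears when magnesium replaces bath calcium. Size the dose groups from that mean and variance.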